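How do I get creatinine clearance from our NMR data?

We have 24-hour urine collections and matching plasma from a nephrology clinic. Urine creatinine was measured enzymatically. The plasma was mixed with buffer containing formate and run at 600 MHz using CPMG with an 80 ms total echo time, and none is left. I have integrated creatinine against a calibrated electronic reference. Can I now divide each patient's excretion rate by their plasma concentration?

Correct each plasma value using its creatinine linewidth before you divide. CPMG suppresses the signal of protein-bound molecules, so your integrals understate the total, and a denominator 20% low makes clearance 25% high. Under fast exchange, binding also broadens the surviving peak in step with the loss, so your existing spectra hold what you need.

1. Keep your electronically referenced concentrations, adjusted for dilution, as the visible values.
2. Fit a resolved creatinine line and formate in every spectrum, recording full widths at half maximum in Hz. Deconvolve nearby creatine and inspect the fits.
3. Measure both widths in a well-shimmed, protein-free standard with matching buffer, temperature and apodization. You can run it now.
4. Calculate shim = sample formate width − standard formate width. Formate does not bind protein, so it tracks shimming.
5. Calculate broadening = sample creatinine width − shim − standard creatinine width. A clearly negative result suggests a faulty fit or reference.
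6. Calculate total = visible × (0.567 × broadening + 0.9984), and divide the excretion rate by that total.

For example, 0.60 Hz of broadening turns 90 µM into about 120 µM. With excretion of 9 µmol/min, clearance drops from 100 to 75 mL/min.

Take most care over the widths, since a 0.1 Hz error moves the factor by about 0.06, and use each patient's own factor. Do not add a T₂ correction, which would count the loss twice. Incomplete T₁ recovery remains uncorrected.

The coefficients match your settings but come from one spectrometer, so check them on certified reference plasma, expecting agreement within roughly 10%. Report that your clearances rest on linewidth-corrected estimates of total creatinine.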